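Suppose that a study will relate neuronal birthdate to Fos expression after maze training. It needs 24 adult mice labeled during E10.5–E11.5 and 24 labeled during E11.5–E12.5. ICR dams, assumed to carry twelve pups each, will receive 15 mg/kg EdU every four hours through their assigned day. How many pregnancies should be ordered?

Dividing animals needed by litter size assumes that repeated treatment of the mother leaves the yield unchanged. Yet dosing during gestation can reduce the number born alive and reared, and by different amounts at different stages.

The simple answer, two dams per window, is therefore too low. With about 60% surviving the earlier series, each litter supplies seven adults, so four dams are the minimum. The later series loses nearly every pup, for unknown reasons, and no sensible order would fill that group.

The second schedule must be chosen for survival before any numbers can be calculated, even at some cost in S-phase coverage. Use four injections of 15 mg/kg, six hours apart, which allows viable pups and about five times single-pulse labeling. No dependable survival rate is available, so rear pilot litters, count the weanlings per treated dam, and divide 24 by that figure, rounding up.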